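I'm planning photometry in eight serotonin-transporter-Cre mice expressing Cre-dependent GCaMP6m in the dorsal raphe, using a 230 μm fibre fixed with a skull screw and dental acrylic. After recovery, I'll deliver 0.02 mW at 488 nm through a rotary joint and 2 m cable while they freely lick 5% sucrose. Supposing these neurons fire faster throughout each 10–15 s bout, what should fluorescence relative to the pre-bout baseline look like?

I'm picturing what the fibre collects: calcium-dependent fluorescence pooled from many serotonin neurons, on top of tissue and cable background. Faster firing admits more calcium, and GCaMP6m rises within a few tenths of a second and decays over roughly a second. It should therefore merge the extra spikes into a sustained elevation during a 10–15 s bout. These neurons usually fire at only a few hertz, leaving room for an increase, and 0.02 mW should cause little bleaching over one bout.

What would I see if firing did not change? Licking could shift the brain or flex the cable, but with a fibre cemented to the skull I would expect small jitters at the lick rhythm or abrupt steps with posture. To mislead me, these would have to produce a smooth, sustained change of several percent in the same direction across mice, which seems unlikely. Increased blood volume could absorb some light, but would more probably trim a robust response than erase it. An isosbestic channel or GFP control would measure both contributions.

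Given the assumed firing, I expect fluorescence to rise above the pre-bout baseline within about a second of licking onset, stay elevated throughout the bout, and return over a few seconds once firing subsides. The plateau may sag somewhat, and individual licks will not be resolved. Its height depends on expression and placement, but my rough expectation is several percent to a few tens of percent ΔF/F. If firing rises during approach, the signal will start before the first lick.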